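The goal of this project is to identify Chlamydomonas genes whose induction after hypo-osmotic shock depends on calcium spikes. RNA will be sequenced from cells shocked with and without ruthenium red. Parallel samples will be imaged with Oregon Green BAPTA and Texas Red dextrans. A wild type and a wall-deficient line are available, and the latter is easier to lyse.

The primary analysis will use the walled wild type. Wall-deficient cells may never spike on dilution, however well they respond to salt, so drug effects in them could be wrongly attributed to lost spikes. Because that strain difference rests on limited evidence, imaging will verify every batch.

Cells will be shifted rapidly into water with 50 µM CaCl₂. Since spikes are small, events will be green/red ratios above 1.03 times baseline for two consecutive frames. We will sequence only batches whose event rate exceeds that of unshocked controls and falls with the inhibitor.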